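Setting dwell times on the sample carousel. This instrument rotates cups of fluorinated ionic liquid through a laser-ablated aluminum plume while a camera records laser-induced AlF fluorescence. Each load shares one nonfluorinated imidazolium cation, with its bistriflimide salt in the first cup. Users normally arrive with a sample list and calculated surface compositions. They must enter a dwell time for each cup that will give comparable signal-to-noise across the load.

1. Sort samples by anion, because it can alter yield over tenfold at similar calculated fluorine exposure.
2. Enter an empirical signal ratio r against the first cup: 0.07–0.10 for triflate, or 0.9–1.3 for tetrafluoroborate. Exposure would overrate the former and underrate the latter.
3. Pilot any other anion, since it could fall more than tenfold short of its exposure estimate.
4. Scale the reference dwell by 1/r for signal shot noise or 1/r² for background noise, to equalize precision.
5. Revisit the first cup between samples at constant fluence and update r, because these defaults are unconfirmed across instruments.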